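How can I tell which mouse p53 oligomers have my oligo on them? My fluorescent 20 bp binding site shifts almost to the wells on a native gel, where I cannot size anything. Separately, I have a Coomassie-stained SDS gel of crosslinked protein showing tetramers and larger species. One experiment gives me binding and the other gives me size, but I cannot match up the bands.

Add the labelled oligo before crosslinking, then scan the SDS gel for fluorescence before staining. You might expect SDS to strip it off, since glutaraldehyde barely reacts with duplex DNA, but mildly fixed p53 carries it along.

After binding, fix for 20 minutes in fresh 0.025% glutaraldehyde, add SDS buffer, skip heating and run at 4°C. Fluorescence near 260 kDa marks DNA-bearing tetramers, with multiples every 200–250 kDa above. Overlay the Coomassie image to match the bands. Even nonspecific DNA labels the single tetramer, so test specificity by competition.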